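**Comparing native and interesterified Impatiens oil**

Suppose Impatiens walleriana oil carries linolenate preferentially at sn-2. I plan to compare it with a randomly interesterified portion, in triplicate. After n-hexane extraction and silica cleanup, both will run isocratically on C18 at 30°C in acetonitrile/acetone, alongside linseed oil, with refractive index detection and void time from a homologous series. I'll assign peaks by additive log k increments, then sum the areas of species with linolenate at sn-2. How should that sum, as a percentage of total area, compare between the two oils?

I first need to ask what each step does to this oil. Impatiens seed oils typically contain parinaric acid, a conjugated tetraene that readily oxidises and polymerises. Hexane is harmless, but air, light, active silica and the heat of interesterification could remove parinarate-containing species, along with any linolenate they carry. Unequal losses could shift area percentages appreciably, so I'd work under nitrogen in dim light and compare fatty acid compositions before and after treatment.

Misassignment is also plausible, since different acyl combinations can have similar retention and linseed oil supplies no parinarate increment. That could affect individual peaks, though diode-array or mass detection would resolve much of it.

Even perfect assignment leaves a larger difficulty. An additive increment gives linolenate the same contribution wherever it sits on glycerol, and ordinary isocratic C18 in acetonitrile/acetone essentially coelutes positional isomers. A peak containing one linolenate and two oleates includes both OLnO and OOLn, and refractive index cannot distinguish them. Randomisation changes which acids share a molecule, so the chromatograms may differ, but no peak reveals its sn-2 occupant.

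If I instead counted every peak containing linolenate, I'd be measuring something else. At an illustrative 25 mol% linolenate, the randomised oil would have it at sn-2 in 25% of molecules, yet about 58% would contain it somewhere. The native total could fall on either side of that, depending on how the acids are combined.

The true sn-2 proportion should therefore be higher in the native oil and fall to the overall linolenate mole fraction after randomisation, but this method cannot produce the proposed sum for either oil. To make the comparison, I'd use pancreatic lipase digestion, isolate the 2-monoacylglycerols and analyse their fatty acids by GC after mild methylation, or use quantitative carbon-13 NMR with confirmed assignments.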